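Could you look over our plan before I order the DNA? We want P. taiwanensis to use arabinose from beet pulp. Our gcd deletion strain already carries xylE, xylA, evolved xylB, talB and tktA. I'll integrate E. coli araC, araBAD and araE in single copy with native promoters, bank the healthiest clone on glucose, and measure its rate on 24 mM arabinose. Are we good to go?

One thing gives me pause: you've chosen the most fully equipped design with nothing leaner beside it. Benefits often peak at an intermediate input, and a single setting can't tell you whether you've passed the peak. People growing blood vessels on chips face this with tumour-conditioned medium. A modest share makes the vessels tumour-like, but a large one disrupts flow, probably by overstimulating them.

For you, the input is transport. A penalty would stay hidden on glucose, so you could bank a defective clone and later measure the growth of its escape mutants.

In your background, araE can cause long, variable lags on arabinose, and neither single-copy insertion nor its native promoter guarantees safety. Excess expression is the likely cause. With araCBAD alone, growth can start promptly and run at about 0.2 per hour.

Order that version, leaving out araE and its promoter. Other labs' results don't all agree, so keep your original as a comparison. Before choosing a clone, follow several of each on arabinose and glucose for up to a week, noting lag separately from rate. If any take off late, retest isolates and sequence their cassettes before adding transport or strengthening promoters.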